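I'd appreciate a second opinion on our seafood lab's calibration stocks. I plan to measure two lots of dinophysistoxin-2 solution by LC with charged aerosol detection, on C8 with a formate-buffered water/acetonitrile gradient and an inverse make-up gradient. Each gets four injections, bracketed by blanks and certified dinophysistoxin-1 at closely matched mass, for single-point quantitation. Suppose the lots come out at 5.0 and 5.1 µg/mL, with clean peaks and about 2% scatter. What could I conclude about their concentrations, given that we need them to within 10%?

You can assign the lots 5.0 and 5.1 µg/mL, and both should be good to within 10%. Their difference is too small to distinguish confidently from the scatter.

Using an analogue would matter if its response per unit mass differed appreciably, but charged aerosol detection responds very similarly to closely related nonvolatile compounds. These toxins differ by just one methyl group overall. Your inverse gradient equalises the solvent reaching the detector, and matching the masses minimises error from nonlinearity. Four injections give a standard error of about 1% per mean. Including the certificate uncertainty and a few percent for residual response differences should leave you within your requirement.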